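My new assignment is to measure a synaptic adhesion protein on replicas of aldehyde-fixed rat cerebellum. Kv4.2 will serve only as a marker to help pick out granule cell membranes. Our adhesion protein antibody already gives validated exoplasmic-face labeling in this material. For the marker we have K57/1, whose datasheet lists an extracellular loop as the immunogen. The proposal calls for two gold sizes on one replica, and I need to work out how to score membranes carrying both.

A replica forms when fracture separates a membrane's leaflets, so any patch I photograph shows either the exoplasmic (E) or the protoplasmic (P) face. Two labels will share a patch only if they label the same face.

The datasheet suggests that mine will. However, K57/1 specifically labels the P-face in aldehyde-fixed rodent amygdala, despite its immunogen. If that holds in cerebellum, I could find almost no double labeling even on cells containing both proteins. The evidence is only qualitative and the mechanism is unknown, so a pilot comes first.

I will apply K57/1 alone, survey both faces, and compare it with an antibody against the intracellular Kv4.2 C-terminus. Freeze-thawed sections labeled with immunogold will give me an independent view of the side. For specificity, I will request wild-type and Kv4.2 knockout mouse tissue and prepare them identically. P-face gold that agrees with the second antibody and is missing from knockouts counts as signal.

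If my two labels occupy opposite faces, I will collect matched complementary replicas, identify each membrane on its P-face, and count the adhesion protein on its E-face partner.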